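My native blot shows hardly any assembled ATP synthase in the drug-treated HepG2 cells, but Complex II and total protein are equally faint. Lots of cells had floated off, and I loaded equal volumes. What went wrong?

You most likely just loaded less material. The treated cultures lost cells, so equal volumes contained less protein. With Complex II and total protein equally faint, this blot gives no evidence of a specific ATP synthase defect.

Next time, measure protein before solubilising and keep the detergent to protein ratio constant, for example 4 g/g digitonin or 2 g/g DDM. A small pellet in the usual volume gets excess detergent, which can itself break up complexes. Run a BCA assay on the cleared extracts before adding Coomassie, then load equal protein, around 20 µg of mitochondrial extract per lane.

The floating cells suggest the treatment was toxic, and dying cells can lose complexes nonspecifically. Run a short dose and time course, choose conditions that leave about 80% or more viable, and seed extra treated dishes. Include a matched vehicle control, and keep floaters separate from attached cells. If the vehicle cells also lift, check the solvent concentration and wash more gently.

For a quick answer from leftover extract, run the treated sample beside control loaded at 100, 50, 25 and 12.5%, and compare lanes with similar Complex II signal. If ATP synthase matches, loading explains it. If it is still lower, blot an SDS gel for ATP5A, since normal subunit levels would point towards impaired assembly or stability.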